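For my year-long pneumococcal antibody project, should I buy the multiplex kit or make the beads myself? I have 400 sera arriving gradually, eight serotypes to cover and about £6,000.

I would buy the kit, provided it covers all eight serotypes and a written quote fits your budget. For 400 sera, developing and validating polysaccharide coupling could take two or three months and consume much of the saving.

Price it by plates. Allowing for standards, blanks and controls, you will fit about 36 sera per plate in duplicate, so you need roughly 14 plates including repeats. Keeping £700 for extras leaves about £380 per plate, and kits may well cost more. Single wells need about seven plates, allowing roughly £750 each, and are reasonable for research if your first run shows good precision.

Freeze sera as they arrive and run full plates, keeping each participant's samples together. Ask for one reserved lot with sufficient shelf life, and put your own aliquoted serum pool on every plate.

Making beads is better if a serotype is missing, the quote is too high even for single wells, or the work will continue for years. You would need purified polysaccharides, an established chemistry such as DMTMM or poly-L-lysine conjugation, serum absorption with cell wall polysaccharide plus CWPS2 or 22F, and calibration to 007sp reference serum. Use CWPS2 if 22F is in your panel.

Before ordering, get a quote from a pneumococcal reference laboratory too, as batch testing there may be competitive.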